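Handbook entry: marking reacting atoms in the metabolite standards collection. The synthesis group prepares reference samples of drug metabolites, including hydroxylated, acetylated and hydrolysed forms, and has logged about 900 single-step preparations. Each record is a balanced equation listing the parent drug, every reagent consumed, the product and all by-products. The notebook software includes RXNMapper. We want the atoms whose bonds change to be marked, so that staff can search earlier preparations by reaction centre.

A mapper can trace a product atom to its true source only if that source appears in the record. Metabolism databases usually list just a substrate and a metabolite, leaving added atoms without one. There, RXNMapper can press an existing atom into a new group and invent bond changes, which is probably why maximum common substructure alignment and LocalMapper label those records better.

Our preparations are balanced, so every incoming oxygen or acetyl group has a listed origin. The problem's cause is absent, and that ranking does not apply to balanced synthetic reactions. Use RXNMapper as usual.

1. Export each equation whole. Keep the reagents and by-products, because they show where atoms come from and where they go.
2. Standardise charges and tautomers consistently on both sides, so that differences in drawing are not read as chemistry.
3. Run the mapper and save the mapped reaction with the software version, so that the result can be reproduced.
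4. Compare each mapped atom's neighbours, bond orders, hydrogen count and charge before and after the reaction. Mark those that differ, since these make up the reaction centre that staff will search for.
5. Treat symmetry-equivalent atoms as equally valid answers, because the mapper's choice among them is arbitrary.
6. Have a chemist check a random sample, as with any automated annotation. Use n = 1.96²p(1−p)/e², where p is the expected accuracy and e is the margin. For p = 0.9 and e = 0.05, this is about 140 records. Count a record as correct only when the whole set of marked atoms agrees, since extra marks produce false search hits.
7. Correct any errors found and load the annotations into the search index. There is no need to add a second alignment method or rules for metabolic sites to this workflow.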